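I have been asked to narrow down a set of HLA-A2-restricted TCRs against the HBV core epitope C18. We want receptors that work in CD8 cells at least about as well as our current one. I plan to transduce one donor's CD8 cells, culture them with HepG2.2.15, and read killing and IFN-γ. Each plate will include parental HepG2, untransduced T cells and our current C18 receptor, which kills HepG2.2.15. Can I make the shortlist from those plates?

What would a blank well mean? With the envelope epitope S172, I would be slow to blame the receptor. Some S172 TCRs miss HepG2.2.15, and among them is a receptor that kills infected HLA-A2-expressing HepaRG. A control against a different epitope gives no warning of that, so I would need a second, unrelated target before rejecting anything.

Here, though, my reference recognizes the same epitope as the candidates, on the same HLA molecule. When it kills without added peptide, it shows that these cells are processing and presenting C18. A well-expressed candidate that does nothing beside it falls short of the standard I was given. I am also using the right subset, since some C18 receptors recognize this line only in CD8 cells.

So the ordinary comparison will do. I will check surface expression, match the numbers of TCR-positive cells, and titrate the effector-to-target ratio, accepting plates on which the reference works and the negative controls stay quiet. I will shortlist the candidates that match or beat the reference on HepG2.2.15.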